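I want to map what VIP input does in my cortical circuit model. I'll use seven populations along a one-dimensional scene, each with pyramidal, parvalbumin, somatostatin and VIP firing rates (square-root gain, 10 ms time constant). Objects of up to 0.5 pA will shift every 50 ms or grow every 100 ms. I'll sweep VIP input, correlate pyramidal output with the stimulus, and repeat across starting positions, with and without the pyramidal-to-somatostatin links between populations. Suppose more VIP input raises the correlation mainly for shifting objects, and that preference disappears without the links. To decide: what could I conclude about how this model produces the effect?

Your claim concerns this model, which matters when judging its simplifications. Spiking neurons or a two-dimensional scene might behave differently, but both simplifications stay fixed when you remove the links. They limit extrapolation to cortex without undermining that comparison.

I also considered whether the circuit can keep up. Your 50 and 100 ms steps allow five and ten time constants, leaving roughly 0.7% and 0.005% of a simple transient. Recurrence would have to slow settling severalfold for shifting objects to outrun it, and any slowing caused by the links would itself be part of their mechanism.

Saturation could hide a preference, but square-root gain has no ceiling. Doubling net input from 0.25 to 0.5 pA still raises output by about 40%, so compression alone is unlikely to erase the effect.

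You could conclude that, for these stimuli and parameters, VIP's preferential improvement of shifting-object tracking depends on the pyramidal-to-somatostatin links between populations. The natural explanation is that active populations recruit somatostatin inhibition at other positions, suppressing responses where the object moves next, and VIP input relieves that suppression. The link removal establishes the dependence, and your somatostatin traces at newly entered positions can show that sequence directly.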